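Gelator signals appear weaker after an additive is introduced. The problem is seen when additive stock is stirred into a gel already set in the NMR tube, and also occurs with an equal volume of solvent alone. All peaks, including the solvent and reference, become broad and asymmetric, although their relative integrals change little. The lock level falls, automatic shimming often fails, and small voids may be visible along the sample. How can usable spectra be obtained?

Introduce the additive before the gel sets, so that the sample forms undisturbed in the tube. Stirring is almost certainly fracturing the gel and trapping air, producing field distortions that shimming cannot correct. The solvent control and broadened reference support this, while the steady integrals suggest that the peaks are shorter mainly because they are wider.

Mix the additive into the warm solution, transfer it to a prewarmed tube (about 0.6 mL for a 5 mm tube), and tap out bubbles before cooling. For a pH or solvent trigger, add it before triggering. Existing thermoreversible samples can usually be rescued by melting and resetting, provided the additive tolerates heat.

If addition must follow gelation, layer 10 to 20 µL of concentrated stock on top without touching the gel. Diffusion through the detection region can take days, so record spectra until they stop changing, alongside a solvent-only control. For titrations, a separate tube for each concentration is quicker.

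Allow ten minutes for temperature equilibration, and start from shims obtained on a liquid sample of the same solvent and height. A sharp, symmetric reference confirms success. Any remaining gelator loss can then be measured against an internal standard, with a relaxation delay of at least five times T1, remembering that gelator locked in fibres is largely invisible.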